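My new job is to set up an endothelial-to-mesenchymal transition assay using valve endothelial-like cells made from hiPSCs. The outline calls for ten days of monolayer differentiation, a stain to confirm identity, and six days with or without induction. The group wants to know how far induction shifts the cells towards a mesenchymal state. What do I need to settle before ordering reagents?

Above all, I need controls that are still endothelial on day 16. Monolayers specified with VEGF, BMP4 and TGFβ1 can show good PECAM1 and NFATC1 on day 10, then shed both and turn mesenchymal uninduced. The outline's single identity stain would miss that. TGFβ and BMP promote this transition in developing valves, so they may be responsible, though so might the maintenance medium or overgrowth by other cells.

Labs don't all get the same result, and if we had an established recipe that held, I'd keep it. Starting fresh, I'll use the full VEGF-only recipe, in E6 throughout.

1. On day 0, I'll seed 50,000 hiPSCs/cm² on Matrigel with 25 ng/mL Wnt3a, 100 ng/mL BMP4 and 10 µM Y27632.
2. On days 1–4, I'll feed daily with 20 ng/mL FGF2 and 50 ng/mL BMP4. I mustn't swap in generic early steps, because non-valve monolayer protocols yield far fewer endothelial cells with VEGF alone.
3. On day 4, I'll dissociate with 0.05% trypsin-EDTA for 3–5 minutes and replate on Matrigel at 100,000/cm² with 100 ng/mL VEGF-165 and 10 µM Y27632.
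4. On days 5–10, I'll feed every other day with 100 ng/mL VEGF.
5. On day 10, I'll stain spare wells for PECAM1, NFATC1 and ACTA2, expecting close to 90% PECAM1-positive cells.
6. On days 10–16, I'll leave controls in the VEGF medium and give induced wells 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.
7. On day 16, I'll repeat the stains and compare controls with both the day-10 and the induced cells.

That comparison costs extra wells and six days, but exposes drift from any cause. It also covers our own line, since these expectations come from iLB C16bm-s16. I expect around 15% ACTA2-positive controls with the endothelial markers retained, and I'll accept the culture when the day-16 wells show that.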